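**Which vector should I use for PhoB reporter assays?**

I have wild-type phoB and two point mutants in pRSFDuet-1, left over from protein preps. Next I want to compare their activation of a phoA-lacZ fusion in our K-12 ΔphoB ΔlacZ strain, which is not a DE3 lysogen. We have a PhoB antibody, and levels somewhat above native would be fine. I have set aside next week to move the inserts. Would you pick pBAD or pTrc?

**Best answer:** You may need neither. High-copy T7lac plasmids can supply a scarce regulator at above-native levels, adjustable with IPTG, even in strains lacking T7 polymerase. A pilot blot could save you that week.

Put your three plasmids straight into the reporter strain. Grow them in assay medium at 0, 3, 5, 10 and 15 µM IPTG, plus 100 and 1000 µM for the top end. Collect at OD600 0.6 and blot for PhoB, normalizing to total protein. Run the phoB-positive parent alongside to see the native level.

Then pick whichever dose brings each mutant level with wild type, even if the doses differ widely. Assay β-galactosidase under those conditions, with empty vector at each concentration. Don't count zero IPTG as zero PhoB, and don't compare mutants whose abundance you can't match.

Support for this is narrow and the mechanism is untested, so trust your blot over anyone's recommended dose. Move the inserts if you get no band, or one that ignores IPTG.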